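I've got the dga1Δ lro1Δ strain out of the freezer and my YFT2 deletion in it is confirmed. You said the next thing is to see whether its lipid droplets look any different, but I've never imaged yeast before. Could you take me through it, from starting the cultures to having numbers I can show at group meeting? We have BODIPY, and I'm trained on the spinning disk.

I'd compare the mutant with its dga1Δ lro1Δ parent, using two independent deletion isolates if you have them. Include wild type as a staining control and sei1Δ (seipin) in the same background as a positive control. Grow them at 37°C as well as 30°C. This background stores essentially only steryl esters, and at 30°C its droplets are so few and small that even seipin loss looks mild. Warming raises steryl ester content and droplet number, exposing that defect, and may do the same for yours. Any YFT2 effect may still be subtle because its paralogue SCS3 is there.

Streak fresh plates and grow single colonies overnight in 3 mL of synthetic complete medium at 30°C, avoiding YPD because it fluoresces. Dilute to OD600 0.1 in inositol-free synthetic medium with 2% glucose and shake at 200 rpm at each temperature. Make your main comparison at 24 hours, checking that every strain is stationary and viable. For log phase, also image at 0.5 to 0.8, about five or six hours in, keeping growth stage matched.

Add BODIPY 493/503 to 1 mL of culture at 1 µg/mL, fresh from a 1 mg/mL DMSO stock, and leave it for 10 minutes in the dark. Spin at 3,000 g for two minutes, wash once in PBS and resuspend in about 100 µL. Let the cells settle for five minutes on a glass-bottom dish precoated with 1 mg/mL concanavalin A, then rinse gently and cover with PBS. A 2% agarose pad also works.

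Use the 100x oil objective and 488 nm laser, starting at low power and 100 ms. Take stacks spanning about 6 µm in 0.3 µm steps, plus a brightfield image. Check that your brightest sample doesn't saturate, then keep the settings fixed. Choose fields in brightfield to avoid bleaching and bias, and collect at least 100 cells per strain on each of three days.

In Fiji, make maximum projections, outline cells by hand or with Cellpose, and count droplets using Find Maxima with one prominence setting, checking a few images by eye. Report droplets per cell, the fraction of cells with none, and background-subtracted droplet intensity from sum projections, since the smallest droplets can't be sized reliably. Show identically scaled images beside plots of individual cells with each day's mean overlaid, and run statistics on those means. Plot droplet intensity distributions too, as tiny and supersized droplets can cancel in a mean. Trust a negative only if the parent gains droplets at 37°C and sei1Δ is clearly abnormal.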